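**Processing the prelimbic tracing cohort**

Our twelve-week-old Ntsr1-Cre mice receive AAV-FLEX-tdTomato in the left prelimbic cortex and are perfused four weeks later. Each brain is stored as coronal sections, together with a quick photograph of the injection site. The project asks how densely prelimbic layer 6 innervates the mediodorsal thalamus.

A Cre line can label different cell classes in prefrontal and primary cortex. Labs disagree about this one, so verify it in our animals.

1. Confirm the founder line. GN220 can label sparse accumbens-projecting layer 5a cells and no layer 6 cells. A line listed as GN209 can label mainly layer 6 corticothalamic cells, plus scattered layer 5 cells. A founder effect is untested, so records alone cannot settle the matter.
2. Immunostain tdTomato, because native fluorescence misses fine axons and some somata.
3. Counterstain for calbindin (layer 2/3), Ctip2 (layers 5b and 6) and FoxP2 (layer 6). This reveals layer 5a between the calbindin and Ctip2 bands.
4. Image both nucleus accumbens and mediodorsal thalamus, because a successful injection can leave the thalamus blank.
5. Count labeled somata by layer, since sparse labeling may explain missing thalamic axons.
6. Divide axon length by imaged volume and compare targets within each mouse, because injections vary.
7. Inject motor cortex in separate mice. Normal layer 6 labeling there argues against a faulty virus or line.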